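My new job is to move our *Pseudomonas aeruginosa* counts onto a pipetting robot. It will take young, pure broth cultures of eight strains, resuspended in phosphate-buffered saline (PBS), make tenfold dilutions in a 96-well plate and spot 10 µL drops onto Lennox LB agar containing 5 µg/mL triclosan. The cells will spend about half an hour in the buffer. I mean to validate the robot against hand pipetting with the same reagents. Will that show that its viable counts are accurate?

Agreement would only tell me that the robot pipettes as I do. Both routes combine PBS with triclosan, and that combination undercounts this species despite its intrinsic resistance. The missing share runs from about a quarter to four-fifths, depending on strain, so one correction factor won't serve all eight. The same suspensions give more colonies without triclosan, so my reference needs to be a drug-free plate that receives cells after the real handling.

The simplest fix is to load the deck with Vogel–Bonner minimal (VBM) agar without triclosan. It recovers cultures as well as plain LB, and the PBS can stay. Cells per milliliter will be colonies per drop, times the dilution factor, times 100.

If the triclosan plates had to stay, I could use LB broth for resuspension, density adjustment and every dilution. That prevents the loss in pure cultures, but cells can multiply while they wait on the deck. Another buffer isn't a safe bet, because the mechanism is unknown.

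I will run both the robot and the hand comparison on VBM.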